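A transcript assay is meant to tell plant breeders whether added genes are working. Yet plants with extra copies of their vitamin B1 genes can show normal totals while making abundant free vitamin. The assay counts native and added copies together, and the native ones are probably turned down.

Likewise, a score of how closely neurons follow an alternating current can approach zero for strongly driven cells. They fire at two opposite phases, which cancel when averaged. In both cases, combining unlike parts conceals a real response.

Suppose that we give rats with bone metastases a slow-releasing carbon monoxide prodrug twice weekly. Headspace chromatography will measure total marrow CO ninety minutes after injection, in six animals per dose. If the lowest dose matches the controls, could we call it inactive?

This reading also merges sources, so one could mask another.

| Case | Signal sought | Merged with |
|---|---|---|
| Plant | Added genes' transcripts | Native transcripts |
| Neuron | One firing peak | The opposite peak |
| Marrow | Delivered CO | Endogenous CO |

In mouse lung, effective doses can leave total CO apparently unchanged, probably through dilution rather than cancellation. In rat marrow this is a suspicion, but calling the dose inactive could waste a useful treatment.

Unlike transcripts or firing phases, the two sources cannot be separated in this assay. A tissue CO increase should therefore not be required. Check tolerability, then follow tumor burden weekly for two to four weeks against the matched CO-depleted product. An active dose should slow growth relative to that control. Advance the lowest tolerated dose with a clear, worthwhile effect.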